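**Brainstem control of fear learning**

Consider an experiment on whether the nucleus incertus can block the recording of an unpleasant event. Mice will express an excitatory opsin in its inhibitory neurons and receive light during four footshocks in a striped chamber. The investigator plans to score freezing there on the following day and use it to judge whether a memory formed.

A laser-off test measures only what the chamber alone can retrieve. When stimulation of these neurons has accompanied shock, repeating it makes mice freeze even in new surroundings. An animal that appears to have learned little may therefore hold a fear association. Laboratories have not all obtained the same outcome, and each should examine its own preparation.

Begin with three groups: opsin mice trained with light, opsin mice shocked without it, and fluorophore-only mice trained with light. Before conditioning, observe each for 3 minutes without light and 3 minutes with it, to detect unlearned effects of stimulation.

The essential step comes about 24 hours after conditioning. Repeat the stimulation, with the same fibers, wavelength, power and pulse pattern, in both the striped chamber and one with different walls, flooring and odor. Half of each group should meet the new chamber first. Both are needed because natural recall can cover up an increase in the training chamber, while another manipulation, rhythmic cortical stimulation, evokes freezing only where training occurred.

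Each session consists of 5 minutes off, 3 minutes on and 2 minutes off. The opening 3 minutes in the striped chamber measure ordinary recall. Calculate the light response as percent freezing during stimulation minus percent freezing in the preceding 2 minutes, since an earlier baseline could conceal a modest change. The closing period shows whether the response reverses.

A reversible response in either chamber, restricted to opsin mice trained with light, demonstrates a stored association. It does not demonstrate memory of the chamber, since the stimulation might itself serve as the signal for shock. A response only in the striped chamber suggests that state and context are both required. With low recall and no response in either, verify effective stimulation and learning in controls before calling the result consistent with impaired formation or consolidation. This investigator should accordingly replace the single recall session with the two-chamber test.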